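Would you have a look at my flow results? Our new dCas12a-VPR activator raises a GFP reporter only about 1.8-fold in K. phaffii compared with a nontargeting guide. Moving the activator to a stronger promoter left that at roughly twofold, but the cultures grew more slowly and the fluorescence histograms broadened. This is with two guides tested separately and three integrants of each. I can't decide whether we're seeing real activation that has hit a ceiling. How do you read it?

It's probably real but weak activation, provided the integrants consistently beat matched nontargeting controls. Total activator supply doesn't seem limiting, and the slower growth and broader histograms suggest toxicity. I'd return to the weaker promoter and check these in order.

1. Exclude a size artifact by comparing singlet medians within a narrow scatter gate, subtracting autofluorescence.

2. Guide position is the likeliest limit. Tile about six guides 100 to 400 bp upstream of the transcription start, then combine the best two or three.

3. High basal expression may leave little headroom. If the control is already bright, use a minimal promoter with several target sites.

If those don't help and your nuclear localization signal is SV40, compare it with the host's Set7 signal. That often suits the related nuclease MAD7 better in K. phaffii, though your fusion may differ.

Include dCas12a without VPR to confirm that the increase needs the activation domain. If everything stays near twofold, compare with dCas9-VPR.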